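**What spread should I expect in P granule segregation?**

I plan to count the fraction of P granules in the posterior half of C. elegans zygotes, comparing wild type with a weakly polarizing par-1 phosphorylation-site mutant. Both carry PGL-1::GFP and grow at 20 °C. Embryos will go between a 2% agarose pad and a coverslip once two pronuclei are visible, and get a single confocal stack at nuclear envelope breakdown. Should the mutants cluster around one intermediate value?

**Best answer**

Light damage is the usual fear, but your single stack comes after the granules have segregated.

I'd look instead at a mild stress that starts while the process you care about is still under way. A healthy system may absorb such a stress when a weakened one can't, perhaps for want of a backup, so treating both alike needn't cancel it.

Your coverslip squeezes embryos that may still be establishing polarity. Wild type generally copes, but a weak par-1 mutant can give variable results. You might therefore get a broad spread and mistake it for incomplete penetrance. The evidence is limited to one allele, with no known direction or size, so for granule counts this is a suspicion. Comparing early-mounted and late-mounted mutants at the same imaging stage would test it.

For the real counts, let polarization happen in the uterus. Have the pad ready, dissect in M9, mount immediately and stage in transmitted light. In both strains, keep only zygotes that were at maternal pronuclear migration or later when the coverslip landed, and haven't passed envelope breakdown. Seeing two pronuclei isn't enough. If all are too young, dissect more worms instead of waiting.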